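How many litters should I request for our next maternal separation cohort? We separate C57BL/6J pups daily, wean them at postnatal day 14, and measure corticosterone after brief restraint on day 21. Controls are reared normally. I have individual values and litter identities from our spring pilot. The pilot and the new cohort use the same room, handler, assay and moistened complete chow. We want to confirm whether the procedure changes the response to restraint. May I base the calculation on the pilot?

Yes, you may. Earlier estimates become misleading when the weaning diet changes, especially from nutritionally incomplete recovery gel to chow, because a resting corticosterone rise on gel can disappear with adequate feeding. Both of your cohorts eat the same complete chow, and your pilot measured the outcome you intend to test. An ordinary power calculation is appropriate.

1. Average the post-restraint values within each pilot litter. Littermates share a mother and a treatment, so the litter is your experimental unit. Handle the sexes as you will in the final analysis.

2. Calculate the standard deviation of those litter means within each group, and pool the two estimates if they are similar.

3. Choose the smallest difference worth detecting, using the pilot to judge whether it is plausible. Small pilots give noisy estimates, so avoid relying on an unusually large difference.

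4. Calculate litters per group as approximately 16 × (SD/difference)². This gives 80% power at two-sided α = 0.05. For example, if the standard deviation equals the target difference, you need about 16 litters per group.

5. Repeat the calculation with a somewhat larger standard deviation to see how sensitive the answer is. Round up, and allow for failed pregnancies and lost litters using your colony records.

6. Randomize whole litters to groups and retain your humane endpoints, including those for poor growth. Keep restraint duration, sampling delay and time of day constant, and balance coded samples across assay plates.

7. Compare litter means between groups and report the difference with its confidence interval. It estimates the effect of separation and early weaning together, which is the question you asked.

You can submit the request on that basis without running another pilot.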